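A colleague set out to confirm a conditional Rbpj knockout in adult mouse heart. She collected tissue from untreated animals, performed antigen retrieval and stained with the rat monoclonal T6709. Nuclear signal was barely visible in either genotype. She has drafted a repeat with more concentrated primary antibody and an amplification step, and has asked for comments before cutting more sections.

She should change the antibody first. In tissue, T6709 seems to report Notch-activated RBPJ, so unstressed heart looks nearly empty even though it contains the protein. Amplification cannot be trusted to separate the genotypes. The repeat should use a total-RBPJ antibody, such as Cell Signaling's rabbit monoclonal D10A4, starting at 1:300. Because other labs report mixed results, she should try both clones on adjacent control sections. She can score deletion once control nuclei stain clearly and the knockout's untargeted cells remain positive.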